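Differences that are plain early in an experiment can disappear as slower samples catch up. Yeast mutants that make few DNA breaks during meiosis, for example, struggle to build the structure that joins paired chromosomes. Held in prolonged arrest, some largely recover, probably by accumulating more breaks, and their defects look deceptively mild.

Similarly, a T cell with an insensitive receptor may display as much of the activation marker CD69 as a sensitive one after a night's stimulation, because the marker levels off. A reading at about four hours can separate them. In each case, the late measurement records what was eventually achieved and conceals how readily.

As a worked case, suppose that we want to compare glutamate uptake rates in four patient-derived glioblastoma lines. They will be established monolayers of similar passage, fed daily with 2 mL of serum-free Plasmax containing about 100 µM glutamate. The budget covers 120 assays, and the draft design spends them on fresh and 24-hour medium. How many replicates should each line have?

The design allows a process with a fixed end a full day to reach it. Exhausting the glutamate is equivalent to reaching the CD69 plateau, and the feeding interval, like the arrest, gives laggards extra time. Heavy replication could merely lend precision to a false tie.

Monolayers of this kind can deplete their glutamate within about three hours and go almost without for the remaining 21. Spent medium then measures the amount offered. Because this has not been seen consistently across laboratories, the design should test for it.

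Sample the four lines and a cell-free control at 0, 0.5, 1, 2, 3, 6 and 24 hours. Three independent runs take 105 assays, leaving 15 for earlier points if needed. Fit each initial linear decline, using several points well above the detection limit, and correct for the control. Multiply the fall in µM per hour by 2 mL and divide by milligrams of protein to obtain nmol per hour per mg.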